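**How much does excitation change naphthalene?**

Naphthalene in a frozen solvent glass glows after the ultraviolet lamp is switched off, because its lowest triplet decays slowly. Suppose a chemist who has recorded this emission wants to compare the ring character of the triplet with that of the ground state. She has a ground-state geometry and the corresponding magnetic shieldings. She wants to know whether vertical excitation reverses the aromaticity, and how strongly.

The direction of this change is easy to obtain, but its size depends on the wavefunction. For small acene triplets, UB3LYP exaggerates the antiaromaticity index NICS(1)zz by some 10–30 ppm relative to full π-space CASSCF, even when ⟨S²⟩ is almost exactly 2. Naphthalene remains antiaromatic either way, but the same error can mislabel a nonaromatic ring.

The chemist should therefore run state-optimized CASSCF with gauge-including atomic orbitals at her existing geometry, making all ten π electrons and ten valence π orbitals active. After confirming the state by symmetry and dominant configurations, she evaluates NICS(1)zz = −σzz, where σzz is the out-of-plane orbital shielding 1 Å above the ring center. She treats the ground state likewise. Clearly negative values mean aromatic, clearly positive values antiaromatic, and values near zero nonaromatic.

When CASSCF costs too much, UB3LYP should be accompanied by an otherwise identical UHF calculation, which generally understates antiaromaticity. Agreement supports a label, while modest values straddling zero suggest nonaromaticity. No fixed correction is justified, because the bias may shrink with molecular size.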